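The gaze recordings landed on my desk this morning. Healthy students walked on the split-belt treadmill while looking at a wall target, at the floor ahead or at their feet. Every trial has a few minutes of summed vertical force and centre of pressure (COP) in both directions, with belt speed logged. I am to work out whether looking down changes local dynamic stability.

A quick slope over the first stride would mix rise with plateau for force and cut both COP rises short. I should expect the bend near 0.5–0.75 stride in vertical force, near 1.5–2 strides in mediolateral COP, and somewhere beyond that in anteroposterior COP. Reasoning from period would fool me, since that last signal cycles with every step.

So I will let height set the endpoints. I need equal stride counts, left unfiltered and resampled to 200 points each, with the delay and dimension checked per signal. Then I can track the mean log separation of neighbours from different cycles, y(t), until it settles. Taking R = max(y) − y(0), my line runs from where y first reaches y(0) + 0.1R to where it first reaches y(0) + 0.9R.

Those bend times were judged by eye, so I want overlays of my own. If a slow tail accounts for most of R, this rule won't do. Before believing any gaze effect, I will nudge the thresholds and curve length and try speed as a covariate.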